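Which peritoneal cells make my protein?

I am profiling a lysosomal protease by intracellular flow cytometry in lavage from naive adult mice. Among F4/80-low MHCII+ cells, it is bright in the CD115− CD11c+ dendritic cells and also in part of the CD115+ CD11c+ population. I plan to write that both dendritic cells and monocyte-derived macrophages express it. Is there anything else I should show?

Show that those CD115+ cells really are macrophages. At rest, the CD115+ CD11c+ population also contains apparent dendritic cells, which could supply all of its protease signal. Since you already permeabilize, add anti-RELMα and set its cutoff with a matching fluorescence-minus-one tube. Within the double-positive gate, call RELMα+ cells macrophages and RELMα− cells dendritic cells, then examine the protease in each. CD64 or CD206 will not settle this. The assignment has limited supporting evidence and does not guarantee purity, so test CCR2 or Flt3L dependence if your conclusion hinges on it.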